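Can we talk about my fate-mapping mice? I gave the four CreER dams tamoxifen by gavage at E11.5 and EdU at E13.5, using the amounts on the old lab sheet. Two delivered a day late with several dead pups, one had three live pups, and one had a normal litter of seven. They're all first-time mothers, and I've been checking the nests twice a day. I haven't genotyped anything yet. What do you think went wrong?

Tamoxifen is the likeliest culprit. Given in mid-gestation, it interferes with the hormonal control of pregnancy and labor, and late delivery with dead pups is a classic result. One normal litter doesn't rule that out, since dams vary. First-time mothers and nest disturbance may have added to the losses, but explain the late births less well. A single standard EdU dose is a much weaker suspect.

Check the sheet against the dams' actual weights first, because a fixed dose can be high for a small female. For tamoxifen, 1 to 2 mg per dam is common, and trouble increases with dose. EdU is usually 25 to 50 mg/kg. Your notes on the dead pups may also help. Full-sized pups that never fed suggest difficult labor, small or macerated ones suggest death in utero, and pups seen alive and later scattered suggest poor care.

Next time, I'd try about 50 mg/kg tamoxifen, or less if that's already your dose, with progesterone at half the tamoxifen dose to help maintain the pregnancy. Pilot it to check that you still get enough recombination. Use proven mothers, provide nesting material and look through the cage wall for the first few days. If you can, bring CreER in through the father, which avoids recombination in the dam.

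Progesterone won't reliably rescue delivery, so if you need postnatal animals, the dependable fallback is a cesarean at about E19 to E19.5 and fostering. Mate CD-1 fosters to deliver a day or two earlier, and make sure your protocol covers it. If an embryonic endpoint answers the question, collecting at E18.5 is simpler. A dam that is straining, hunched or bleeding needs the vet promptly.

Genotype the survivors and any dead pups you kept. Losses across genotypes fit a drug or maternal effect, while losses concentrated in Cre-positive pups suggest Cre toxicity or a problem with the allele. The ten survivors can still tell you how well both labels worked.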